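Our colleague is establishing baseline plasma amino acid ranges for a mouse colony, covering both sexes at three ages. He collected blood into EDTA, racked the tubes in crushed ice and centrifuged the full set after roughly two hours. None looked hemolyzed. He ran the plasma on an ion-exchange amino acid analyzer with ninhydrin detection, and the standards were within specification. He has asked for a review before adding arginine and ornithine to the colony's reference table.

Icing tubes and spinning them together is routine, but it can badly distort these two amino acids. A two-hour hold can take mouse plasma arginine from around 100 µM to below 20 and push ornithine past 150, even without visible hemolysis. Arginase is the probable cause. A well-calibrated analyzer simply measures what remains.

He should withhold both ranges and examine each animal for depleted arginine, elevated ornithine and a fairly normal combined concentration. No single adjustment will repair the data, because some tubes change more than others.

I recommend a fresh collection, paced so that every tube goes directly into a nearby centrifuge. He should quick-freeze the plasma, log the processing time, keep it at −80°C and remove proteins promptly after thawing.

The effect has only preliminary support, and its dependence on strain is unknown. He can check his colony by holding part of several draws from each group for two hours and comparing them with portions separated immediately. This concern does not show that his values for unrelated amino acids are wrong.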